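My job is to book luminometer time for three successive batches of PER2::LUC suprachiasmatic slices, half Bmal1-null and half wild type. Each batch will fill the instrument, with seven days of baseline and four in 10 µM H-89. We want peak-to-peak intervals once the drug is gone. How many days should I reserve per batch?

I'm about to give two kinds of tissue one recovery allowance. An allowance based on the healthy kind can expire before the impaired kind has restarted, even with a reversible drug. If I add just one week, I'll probably clear out the mutants with no intervals to measure, three batches running.

Wild types resume immediately after prolonged H-89, but nulls usually wait until a second medium change. The reason is unknown, and I can't assume that a longer wait or same-day rinses would do instead.

The best gap isn't known either, so I'll allow the upper end of a suggested three to seven days. That makes seven days of baseline, four of drug, seven after the first washout and at least seven after the second. I'll reserve a minimum of 25 days per batch, with transfers for both genotypes on days 11 and 18.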